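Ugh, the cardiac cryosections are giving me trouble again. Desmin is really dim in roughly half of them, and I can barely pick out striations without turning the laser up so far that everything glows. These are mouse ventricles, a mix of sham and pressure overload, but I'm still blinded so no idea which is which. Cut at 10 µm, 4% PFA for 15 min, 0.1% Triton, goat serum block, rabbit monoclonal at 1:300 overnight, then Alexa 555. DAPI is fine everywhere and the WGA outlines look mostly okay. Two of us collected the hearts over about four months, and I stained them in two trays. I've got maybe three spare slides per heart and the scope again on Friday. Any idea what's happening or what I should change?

My first suspect is a technical split, either between trays or in how the hearts were collected. Pressure overload usually raises desmin, though it can disrupt striations, so I wouldn't expect it to make half your sections dim. Good DAPI and WGA don't clear the tissue, since both tolerate handling that harms antibody staining.

Before using any slides, score each heart as bright or dim and compare that with tray, collector and date. You can stay blinded for this.

1. If dimness follows the tray, suspect drying, poor antibody coverage or a dilution error. Restain with one master mix in a level, humid chamber.

2. If it follows collector or date, suspect delayed freezing, thawing or prolonged slide storage. Desmin is readily proteolyzed after excision. Fresh sections from deeper in the block fix slide aging, but cannot rescue a degraded heart. Also ask whether anyone fixed hearts before freezing.

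3. If neither fits, the epitope may be partly masked by PFA. On unfixed sections, try acetone at minus 20°C for 10 minutes instead. For tissue already fixed, try citrate at pH 6 and 95°C for 10 minutes.

For Friday, take one spare slide from each of two bright and two dim hearts and stain them together at 1:100 overnight, with your usual fixation. Add a second slide from one bright and one dim heart for acetone or retrieval. If slides carry several sections, use a hydrophobic pen to fit in a no-primary control and a sarcomeric alpha-actinin costain.

Recovery with the usual fixation points to staining, and recovery only with acetone or retrieval points to masking. Poor actinin as well suggests tissue damage. Crisp actinin with persistently dim desmin calls for a second desmin antibody or a blot, and could be real biology.

Judge striations in longitudinally cut myocytes, since cross sections won't show them. If the glow persists, move desmin to Alexa 647, where heart autofluorescence is much lower.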